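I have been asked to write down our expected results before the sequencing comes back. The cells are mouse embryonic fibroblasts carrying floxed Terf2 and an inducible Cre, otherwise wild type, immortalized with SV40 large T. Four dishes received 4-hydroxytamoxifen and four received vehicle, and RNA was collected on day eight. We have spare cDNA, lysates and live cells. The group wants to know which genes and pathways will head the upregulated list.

My first thought is to leave p53 targets off, since large T binds p53. But the gene is still there. Restraint that lets an undamaged cell keep dividing need not hold against days of signaling from many uncapped chromosome ends. Treating this line as null could cost me one of the top hits.

I will therefore predict that Cdkn1a and the p53 target set are clearly up and that proliferation stops. Mdm2 should rise too, though I am less sure how far. I won't promise fold changes, because the evidence is narrow and large T may still dampen things.

Meanwhile, I can measure the size of the response by qPCR against the vehicle dishes, blot for falling TRF2 and RAP1, and plate a colony assay. Escaping cells could overgrow the culture and dilute everything.

When the reads arrive, I will test the ranked genes against the Hallmark p53 set and a senescence set. Cdkn1a can rise without p53, so I want Mdm2 and Gdf15 to agree. I won't blame large T for any missing effect before looking.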